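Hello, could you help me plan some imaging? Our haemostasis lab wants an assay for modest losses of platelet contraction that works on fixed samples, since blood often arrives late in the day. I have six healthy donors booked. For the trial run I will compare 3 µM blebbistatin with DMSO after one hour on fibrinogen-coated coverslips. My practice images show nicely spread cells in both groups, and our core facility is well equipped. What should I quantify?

Quantify how densely the bundles and adhesions are packed. At your dose, expect force to be substantially reduced while the cells remain nicely spread, with adhesions of nearly normal length. A shape assay would miss most of the defect.

1. Prepare two coverslips per condition for every donor. Label one with phalloidin and a myosin IIA antibody, and the other for vinculin with Alexa Fluor 647. Handle drug and DMSO side by side, with matching microscope settings, since labelling differences can imitate the effect.

2. Acquire STED images of the first coverslip at about 20 nm per pixel. Take intensity profiles at right angles to actin bundles. Remove background, integrate, and divide by full width at half maximum. Looser bundles give lower values.

3. In the myosin channel, apply one segmentation threshold throughout and report the median cluster intensity for each platelet. It should decline.

4. Acquire STORM data from the second coverslip, correcting blinking identically. Run DBSCAN on regions within adhesions, initially with a radius of 17 nm and at least 15 points. Check these against precision and background in your DMSO samples, then hold them constant. Make sure slightly different values tell the same story.

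5. Export cluster number per adhesion area, cluster area, localisations per cluster, and localisations divided by cluster area. Treated clusters should be broader and more thinly populated. Do not call the counts molecules.

6. Include adhesion length, alignment and spread area as controls. Ragged outlines, disordered actin or extra nodules would suggest stronger inhibition than you intended.

7. Have someone mask the labels before you choose regions. Aim for 20 to 50 platelets per condition, average within each, and compare donor summaries in pairs.

Treat these donors as a pilot, because the approach has had little testing, and verify the force drop with micropost arrays. Patients with inherited disorders would need their own validation.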